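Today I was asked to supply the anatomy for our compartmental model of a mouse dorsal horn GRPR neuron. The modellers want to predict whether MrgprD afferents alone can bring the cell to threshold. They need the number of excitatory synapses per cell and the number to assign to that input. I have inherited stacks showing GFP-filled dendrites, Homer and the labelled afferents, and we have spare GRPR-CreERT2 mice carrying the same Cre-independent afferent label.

The prediction depends on the synapse count, and I cannot get that from these stacks. Homer barely marks many synapses on GRPR neurons, even with normal Homer1 mRNA and strong puncta next door. I would hand over a cell with too few inputs, and I have no established correction factor. I need new tissue with virally tagged PSD95.

First, I will combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP in each 300 nl lumbar injection, placed 400 µm lateral and 300 µm deep at 30–40 nl/min. Tamoxifen follows after four to five days, and perfusion with 4% formaldehyde comes around day 18.

Next, I will stain 60 µm sections for GFP and the afferent label, keeping red free and adding Homer to a subset. I will take Airyscan stacks at 63×/1.4 with 0.3–0.5 µm steps.

Only dendrites with both constructs qualify. With the afferents switched off, I will mark red puncta in spines and shafts. In tangled areas I will take the punctum nearest the centre of each 3 µm square, reaching at least 100 per region over several regions and sections per mouse. Then I will switch the afferents on and divide contacted puncta by those sampled.

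If I sample within the MrgprD band, the model needs this calculation: afferent synapses per cell = total puncta per cell × share of puncta in the band × contacted fraction in the band. The grid cannot supply that total, so I must also reconstruct sparsely labelled cells.

Before sending anything, I will check that most spines hold a punctum, score how many puncta lack Homer, confirm that they face glutamatergic boutons, and compare spine density with fill-only mice. Extra PSD95 can change synapses and may not reveal them all, so the modellers should test whether their prediction survives a range of counts.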